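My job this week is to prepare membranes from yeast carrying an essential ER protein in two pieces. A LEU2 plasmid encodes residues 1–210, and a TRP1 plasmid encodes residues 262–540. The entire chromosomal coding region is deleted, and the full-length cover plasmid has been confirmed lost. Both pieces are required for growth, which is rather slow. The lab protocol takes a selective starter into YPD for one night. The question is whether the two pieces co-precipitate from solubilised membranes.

Before booking the shaker, I should ask whether anything could overtake this strain in rich medium. That happens when two fragments share a coding segment through which recombination can restore the intact gene. The repaired cells grow faster and can shed a plasmid, so such strains need selection for both markers throughout.

My first piece ends at residue 210, and the second begins at 262. They share no coding segment, and the DNA for residues 211–261 is nowhere in the cell, since both the chromosomal copy and the cover plasmid are gone. Even an exchange between the vector backbones could not supply it. The intact gene cannot be rebuilt, and a cell that loses either piece stops growing.

I will follow the protocol as written. The selective starter goes into YPD overnight, and I will harvest in log phase, prepare membranes and solubilise them. Then I will precipitate one piece and blot for the other, with the usual input sample and a control antibody to show nonspecific binding.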